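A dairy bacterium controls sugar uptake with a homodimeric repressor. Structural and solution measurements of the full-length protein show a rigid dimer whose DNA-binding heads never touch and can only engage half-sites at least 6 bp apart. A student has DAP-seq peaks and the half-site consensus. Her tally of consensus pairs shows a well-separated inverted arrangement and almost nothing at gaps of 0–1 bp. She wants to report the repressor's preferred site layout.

**1. What could a hasty report of her tally get wrong?**

It could mistake chance pairs for a preference, because peaks rich in single sites also contain many accidental pairs. For each orientation and gap, she should divide the observed count by the count expected when match positions are randomized and monomer abundance is preserved.

**2. Could the empty tight spacings hide a common dimeric site?**

That happens when closely packed subunits make one half-site stop resembling the monomer motif. Paired consensus searches then miss the site, and whole-site motifs must be learned before declaring it absent. This repressor, however, holds its heads apart and cannot occupy such spacings. She can take the low counts at face value.

**3. How should she finish?**

She should keep the consensus counts, rank arrangements by enrichment, and report the inverted layout if it remains above background. A gel shift comparing that layout with a single-site probe will test dimer binding. She needs no additional motif discovery.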